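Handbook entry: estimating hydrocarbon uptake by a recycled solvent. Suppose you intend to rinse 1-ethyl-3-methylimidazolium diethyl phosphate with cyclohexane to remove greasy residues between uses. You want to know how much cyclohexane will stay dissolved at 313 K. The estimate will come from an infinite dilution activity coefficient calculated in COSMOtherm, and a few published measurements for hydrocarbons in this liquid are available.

1. Include the cheapest level, BP-SVP-AM1. In the related pyrrolidinium and morpholinium diethyl phosphates, it comes closest for cycloalkanes, although low, while BP-TZVPD-FINE overshoots about fivefold.
2. Run both, plus BP-TZVP, for two or three measured cycloalkanes, because results differ between labs and the ordering isn't established for this cation.
3. Match mole-fraction bases, halving separate-ion predictions unless the software already has, since that factor can change the winner.
4. Calculate the root mean square of ln(predicted/measured), because percentages favor underestimates. Use the lowest-scoring level for cyclohexane.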